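Two groups that differ early can look identical if measured late. T cell receptors, for example, are often ranked by an activation marker, CD69, that builds towards a ceiling. Overnight, a weak receptor can draw level with a strong one, concealing a gap that is obvious at four hours.

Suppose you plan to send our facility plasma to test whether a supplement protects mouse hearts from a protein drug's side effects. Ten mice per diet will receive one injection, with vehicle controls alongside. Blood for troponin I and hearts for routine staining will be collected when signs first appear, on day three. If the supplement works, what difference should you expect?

Your diets, like those receptors, are compared only once, long after the stimulus. Here, however, the readings may meet at the floor. Troponin can be high while mice look healthy and normal once they are ill, probably because leakage eases even though damage remains. You might see no difference and discard a useful supplement.

We recommend bleeding both diet groups and their controls at about 24 and 48 hours, with a 6–8 hour set if you can afford it. Reports conflict on whether troponin is still raised at 48 hours, so check when it rises in your unsupplemented mice and judge protection at those times. Please don't rely on routine staining as a fallback, because it can miss the injury in both groups.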